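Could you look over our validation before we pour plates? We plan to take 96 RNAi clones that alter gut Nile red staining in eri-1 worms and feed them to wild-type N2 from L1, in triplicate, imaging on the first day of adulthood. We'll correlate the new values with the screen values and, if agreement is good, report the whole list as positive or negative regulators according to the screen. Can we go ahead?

You are letting a specially responsive background assign each gene's direction, and checking only that the list agrees as a whole. Making a system more responsive can alter where an intervention acts as well as how hard. If a component has opposing jobs in two places, or if losing some differs from losing nearly all, the outcome can change sign. A summary statistic will barely register a few such cases.

Your eri-1 worms get deeper knockdown, including in neurons that largely resist feeding RNAi in N2. Neither explanation is established, but a handful of Nile red hits do reverse on transfer, occasionally strongly, while many simply fade. You could get a pleasing correlation and still publish several genes with misleading labels.

Make "reversed" an expected category, beside retained, weakened and unresolved. Grow stage-matched eri-1 and N2 in the same batch, and express each effect as a log2 ratio to that strain's empty vector. Plot N2 against eri-1 with the identity line and both zero axes, and look in the two quadrants where signs disagree. Repeat any clone whose two-sided confidence intervals sit on opposite sides of zero.

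For those that hold, dilute the RNAi bacteria with empty-vector bacteria in eri-1. Recovering the N2 direction would point to depth; otherwise, compare knockdown confined to gut with knockdown in neurons. Withhold the regulator label until you have checked a mutant allele or tissue-specific rescue.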